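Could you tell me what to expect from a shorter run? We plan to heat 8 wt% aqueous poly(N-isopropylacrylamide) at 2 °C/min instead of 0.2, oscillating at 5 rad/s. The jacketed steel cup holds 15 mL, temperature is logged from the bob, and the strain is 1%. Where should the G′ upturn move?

You will be assigning the temperature of one object to another while both are warming. Each falls behind the heater by its own delay, so the reading errs by roughly the heating rate times the difference in delays. A slower sample makes events read high, and a slower sensor makes them read low.

Your bob receives its heat through the solution, so the upturn may well move down. A sensor trailing by 30 seconds would subtract 1 °C at your new rate, making the polymer seem to associate more readily. Downward shifts can occur, though this explanation is untested and laboratories' results are mixed.

Find your own direction by running fresh portions at 0.2, 0.5, 1 and 2 °C/min, and check any offset with a thermocouple in the liquid. Shorten the run only within the slow range where the upturn stays put. Report that temperature as a pre-gel onset, since gelation can come 1–3 °C later, and clouding later still.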